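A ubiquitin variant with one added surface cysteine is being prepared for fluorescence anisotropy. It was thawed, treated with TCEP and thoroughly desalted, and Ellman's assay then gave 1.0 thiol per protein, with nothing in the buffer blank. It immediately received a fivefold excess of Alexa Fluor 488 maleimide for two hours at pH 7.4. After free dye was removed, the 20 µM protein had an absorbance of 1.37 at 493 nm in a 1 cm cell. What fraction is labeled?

Begin with where the absorbance comes from. Every attached dye contributes, whichever residue holds it, so dye per protein is the sum of cysteine labeling and amine labeling.

The cysteine term cannot exceed the fraction of protein with a free thiol. The amine term grows slowly with dye concentration and time. The sum therefore misleads when cysteines remain locked in a disulfide dimer, which sometimes survives TCEP, and a long incubation loads the lysines instead. That situation calls for gel-checked DTT reduction and peptide mapping.

Here the assay found one thiol per protein just before dye was added. A disulfide dimer contributes no thiol, so TCEP did its job. Near neutral pH, maleimide reacts far faster with thiols than with amines, leaving the second term small after two hours.

The usual calculation follows from Beer's law:

Dye concentration = 1.37 / (72,000 M⁻¹ cm⁻¹ × 1 cm) = 19 µM.

Dividing by 20 µM protein gives 0.95. Report about 95% labeling and proceed to the anisotropy measurements without changing the reductant.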